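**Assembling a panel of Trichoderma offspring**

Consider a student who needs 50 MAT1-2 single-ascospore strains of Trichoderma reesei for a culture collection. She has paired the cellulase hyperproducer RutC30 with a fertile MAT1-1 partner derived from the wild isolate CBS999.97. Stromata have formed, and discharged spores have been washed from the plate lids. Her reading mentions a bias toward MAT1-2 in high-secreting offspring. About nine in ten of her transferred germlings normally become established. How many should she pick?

Plan on only about a quarter of the viable offspring being MAT1-2, and pick roughly 270 germlings, or 340 for a cautious budget. Picking 100 on Mendelian grounds would leave the panel about half empty.

The first step in reaching these figures is to examine the pedigree. RutC30 carries mutations and chromosome rearrangements from strain improvement, so equal recovery of the mating types cannot be assumed. Death of spores with unbalanced chromosomes is a plausible, though unproven, reason for the shortage. Random picking cannot recover spores that never grow.

Next, establish the fraction p among unselected viable progeny. One quarter is a starting value with narrow support, and it applies only to this parental pair. Typing a pilot of 50–100 isolates checks it. Where that is impossible, use a pessimistic value and freeze extra ascospores.

The bias among high secretors must not raise this estimate. It means that MAT1-2 is more frequent in that group than in the progeny overall. Even among the best producers, expect it to be a minority.

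Then calculate the number to type. The average for k strains is k/p, here 200. About 95% assurance requires the smallest n that meets

np − 1.645√(np(1−p)) ≥ k − 0.5.

For k = 50 and p = 0.25, this is 243. Substituting the lower confidence limit gives the cautious figure, which would be 305 for a limit of 0.20. Dividing by the establishment rate of 0.9 gives 270 and 339 germlings.

To isolate them, put about 30 ascospores on each water-agar plate, where stray conidia barely develop. After at least 48 hours at 30°C, transfer all the germlings on every plate used, so that slow growers are represented.

Finally, cross each culture with fertile MAT1-1 and MAT1-2 testers. Calculate the MAT1-2 proportion and its binomial interval, and revise p if the planning value lies outside it.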